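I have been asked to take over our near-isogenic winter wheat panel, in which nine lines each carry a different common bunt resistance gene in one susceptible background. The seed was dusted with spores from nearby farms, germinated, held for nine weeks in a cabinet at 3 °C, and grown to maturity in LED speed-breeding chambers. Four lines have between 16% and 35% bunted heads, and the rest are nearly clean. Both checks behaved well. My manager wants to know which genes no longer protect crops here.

The usual approach is to strike out every gene above 10% bunted heads, but that cutoff belongs to field plots and does not transfer to chilled seedlings raised indoors. The same spores can push a line well past it in a chamber and leave it below in the field. A shared genetic background does not protect me from that.

The checks are little comfort either. A susceptible line is already near its ceiling, and a very strong resistance holds in both places, so neither shows what happens to the genes in between. I therefore have four unconfirmed failures, and I need a field trial to decide them.

I will coat seed of all nine lines and both checks with the same spore batch, at about 0.75 g per 100 g. I will sow outdoors in autumn, when the soil is at 5–10 °C, in at least two randomized blocks with roughly 140 plants per plot, and repeat this the next year.

Incidence will be 100 × bunted heads / total heads, with one bunted spikelet enough to count a head. If the susceptible check falls below about 50%, I will distrust that season's passes. A gene is overcome if it repeatedly exceeds 10% outside, and it stays if it remains at or below that. Borderline or conflicting results get another field season.

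Any gene that fails only in the chamber will be kept, marked as possibly environment-sensitive, and paired with another effective gene. If a line cannot overwinter, its failure stays unresolved.

Long early cold probably weakens some resistances, though the evidence is thin and the cause is unproven. Comparing chamber and field verdicts line by line will show how our own equipment behaves. I cannot just subtract a fixed amount, because genes respond differently. My eventual answer will cover this common bunt inoculum only.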